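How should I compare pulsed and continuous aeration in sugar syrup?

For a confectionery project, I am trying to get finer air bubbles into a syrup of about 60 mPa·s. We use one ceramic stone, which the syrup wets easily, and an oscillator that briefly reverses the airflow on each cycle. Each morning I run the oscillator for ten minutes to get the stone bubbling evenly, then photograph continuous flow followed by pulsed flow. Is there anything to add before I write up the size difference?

Drop that morning warm-up and measure again. In a viscous liquid that wets the stone, oscillation can leave subsequent continuous-flow bubbles a quarter to almost half smaller, probably by sucking liquid into the pores. Your control has already had the treatment, so you are likely understating the benefit. Stable readings are no reassurance, because the effect can last half an hour or even until the stone is dried.

Wash out all the sugar and dry the stone and vessel. Refill, and get the stone bubbling evenly on continuous air alone, adjusting the oscillator only while disconnected. Once sizes settle, take every control photograph, spanning about as much time as the pulsed session will. Then pulse at the same mean outlet flow, allow settling and photograph again.

Report 1 − (pulsed diameter/control diameter) using number means, and check that the difference clearly exceeds the drift projected from your controls. Before each independent repeat, wash, dry and confirm the original control size.

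Support for this is limited and does not come from syrup. To check yours, follow pulsing with an hour of continuous air and compare those bubbles separately against the controls.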